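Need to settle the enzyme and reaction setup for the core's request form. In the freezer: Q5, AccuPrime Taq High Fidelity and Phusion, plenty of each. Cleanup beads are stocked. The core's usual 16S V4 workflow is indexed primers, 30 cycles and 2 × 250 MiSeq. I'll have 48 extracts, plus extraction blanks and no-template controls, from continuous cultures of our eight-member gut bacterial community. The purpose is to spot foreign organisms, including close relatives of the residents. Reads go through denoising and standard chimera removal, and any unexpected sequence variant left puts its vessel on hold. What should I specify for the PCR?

Any unexpected variant stops a vessel, so a rare PCR artefact costs far more here than in a community survey. Thirty cycles is a convenient setting for surveys, where template amounts vary, some extracts amplify poorly, and a few false variants barely change the conclusions. Continuous cultures should give abundant DNA from just eight organisms. Those reactions would probably plateau early and spend their last cycles with incomplete products priming on other templates, repeatedly making the same chimeras.

Would the software remove them? Denoising works best on scattered errors, whereas a recurring chimera looks like a real sequence. Standard chimera removal catches many clean joins between two more abundant parents, but can miss those carrying an extra substitution or a second crossover. Such survivors would resemble close relatives of the residents. Harsher filtering could discard the very organisms being sought, so I would rather make fewer artefacts.

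Sequencing error worries me less, since paired 250-base reads overlap across almost all of V4. The blanks and no-template controls address reagent contamination, although they cannot show artefacts that need resident DNA to form. A relative with an identical V4 sequence will remain invisible under any PCR conditions.

Among the enzymes, Q5 and Phusion both make fewer substitutions than the Taq-based AccuPrime blend, and I favour Q5 for fidelity. Proofreading does not prevent chimeras, however, so cycle number still matters. Two nanograms of DNA represents several hundred thousand bacterial genomes, enough to sample rare intruders and probably to yield a library in twenty cycles.

On the form, I would specify Q5, about 2 ng of template in 25 microlitres, the indexed primers at 0.5 micromolar each, their Q5-adjusted annealing temperature, a 60-second extension, and 20 cycles in place of 30, followed by bead cleanup. I would include one mixture of DNA from the eight pure strains in the same run. If it yields only resident sequences, the hold rule stands as written. If it yields extra variants, I would exempt those exact sequences at comparable abundance and hold vessels for anything else.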